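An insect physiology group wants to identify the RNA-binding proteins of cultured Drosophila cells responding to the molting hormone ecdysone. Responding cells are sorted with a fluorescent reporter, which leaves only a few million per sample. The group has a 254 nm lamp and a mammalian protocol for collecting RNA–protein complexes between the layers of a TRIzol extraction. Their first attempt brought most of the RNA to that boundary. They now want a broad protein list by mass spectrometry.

Use 0.1% formaldehyde for the survey, once a pilot in fly cells supports it, and keep the lamp for confirming direct binders.

**1. Why change crosslinkers when the RNA was recovered so well?**

RNA reaches the boundary even when very few of its proteins are attached, but each protein is retained only if it is itself linked. UV appears to link a small minority, so a scarce sample may give a thin list. Mild formaldehyde retains much more protein through the extractions. It can also hold proteins that contact only other proteins, which is why important hits need a UV follow-up.

**2. How is the sample prepared and analyzed?**

Incubate the cells for 10 minutes at room temperature in PBS with 0.1% formaldehyde, and quench with 125 mM glycine for 5 minutes. Add 1 mL TRIzol, enough for about 50 million mammalian cells, and then 200 µL chloroform. Spin and save the interphase, performing three rounds in all.

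Methanol-precipitate this material and take it up in 100 µL of 1% SDS, 1 mM MgCl₂ and 100 mM triethylammonium bicarbonate. Hold it at 95 °C for 20 minutes and let it cool. Give it 2 µg RNase A/T1 for two hours at 37 °C and a further 2 µg overnight. Partition again and precipitate the organic fraction for mass spectrometry.

Exclude glycoproteins, whose arrival at the interphase needs no RNA. Using reference binders and non-binders, pick the cutoff with the widest gap between true-positive and false-positive rates. Be lenient about enrichment over uncrosslinked cells, since RNA recognition motif proteins can persist without crosslinking.

**3. How can the group tell whether this works in flies?**

They must test it, because the evidence is limited to several markers in human HEK293T cells. They should blot equal portions of formaldehyde, UV, uncrosslinked and no-RNase preparations. Success means that known fly binders, such as the SRSF1 homolog SF2, are stronger with formaldehyde and require RNase, while histone H3 and actin remain excluded.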